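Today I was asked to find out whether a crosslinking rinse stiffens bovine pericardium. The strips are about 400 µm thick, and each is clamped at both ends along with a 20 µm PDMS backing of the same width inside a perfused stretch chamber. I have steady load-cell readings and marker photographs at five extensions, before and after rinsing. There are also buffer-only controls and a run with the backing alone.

Could the silicone hide the tissue? That happens with soft epithelia, where recoil time against a bare device may reveal more, although reports conflict and I would have to verify it locally. My strips are dense collagen and twenty times thicker than their backing, so they carry nearly all the load. Static stretch will do. I'll subtract the backing's force at each extension, divide by tissue cross-section and compare stress–strain slopes over the same strain range. An increase beyond the buffer controls and their scatter means stiffening.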